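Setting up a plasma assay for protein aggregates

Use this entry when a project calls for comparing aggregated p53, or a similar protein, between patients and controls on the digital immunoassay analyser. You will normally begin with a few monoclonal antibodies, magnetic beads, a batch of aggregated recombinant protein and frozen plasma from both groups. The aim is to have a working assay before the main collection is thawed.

1. Look up the protein's native assembly. One antibody on both sides is reasonable for a monomeric protein. Native dimers and tetramers can complete that sandwich too, which probably explains its high control readings for p53.

2. For an oligomeric protein, capture through an always accessible epitope and detect one revealed by unfolding, so that folded assemblies stay dark. For p53, use DO-1 beads with biotinylated PAb240. For other targets, this design is a hypothesis that the next step tests.

3. Run this pair beside the same-antibody pair on at least ten cases and ten identically collected controls, because only real plasma shows the normal background.

4. Retain the pair that resolves the groups with controls near the blank, even if it is dimmer. Never rank pairs on recombinant aggregates, which flatter DO-1 detection despite its poor discrimination. They serve only as positive controls.

5. Compare cluster sizes with denatured monomer by pull-down and super-resolution imaging with the chosen pair, because unfolded single molecules can also contribute signal.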